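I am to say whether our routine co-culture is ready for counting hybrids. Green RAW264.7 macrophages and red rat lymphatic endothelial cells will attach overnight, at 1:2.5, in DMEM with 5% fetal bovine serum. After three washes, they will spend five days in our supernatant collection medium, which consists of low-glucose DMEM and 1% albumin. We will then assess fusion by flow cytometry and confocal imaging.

We would be judging what cells can do from a single culture condition. That makes me pause, because an ability called on only in hardship stays hidden while life is easy. These two cell types are a case in point: kept in 10% serum, they barely fuse, possibly because nothing resembles tissue stress.

For that to mislead me, though, the cells would have to remain well supplied during the days when hybrids accumulate. Do they? The serum is there for one night and is then washed away. The collection medium brings in neither serum nor growth factors. Whatever it was chosen for, it already provides the five lean days that bring out fusion in this pairing.

I see no reason to add a further challenge. I will approve the plan as written: attach overnight, wash three times, change to collection medium and count on day five.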